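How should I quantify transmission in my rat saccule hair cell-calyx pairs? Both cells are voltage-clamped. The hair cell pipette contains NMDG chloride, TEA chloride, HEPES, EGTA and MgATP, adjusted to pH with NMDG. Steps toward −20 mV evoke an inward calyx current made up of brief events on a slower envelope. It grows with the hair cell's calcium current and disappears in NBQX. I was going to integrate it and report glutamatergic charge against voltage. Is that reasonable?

Current leaving a patch pipette is carried by the ions available to it. This matters in paired recordings when a K+-filled presynaptic electrode loses its seal, because depolarizing commands then eject K+ onto the calyx and create a graded inward current resembling transmission. With such a filling, you would have to show that the same sweeps retained hair cell capacitance and voltage-gated currents before believing the response.

Your hair cell solution is based on NMDG and contains no potassium, so it cannot produce that artifact. Go ahead with your analysis.

Subtract the prestimulus baseline from each calyx sweep and integrate over a fixed window long enough to include late events. Average the repeats at each voltage, then subtract the corresponding charge in NBQX. Plot the difference against hair cell voltage, corrected for junction potential and series resistance, and treat each pair as one observation. Apply your ordinary criteria for recording stability. The relation to calcium current and the block by NBQX support reading this as glutamatergic transmission.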